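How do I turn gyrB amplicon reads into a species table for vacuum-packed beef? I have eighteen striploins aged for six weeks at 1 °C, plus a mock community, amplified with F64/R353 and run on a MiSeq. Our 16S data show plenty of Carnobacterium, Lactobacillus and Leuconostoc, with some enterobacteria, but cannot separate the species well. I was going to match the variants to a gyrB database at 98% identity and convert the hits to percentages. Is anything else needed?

Yes, your database also needs parE, and those reads must go into the counts. Your primers amplify this paralogue in Firmicutes, often as the main product. It accounts for around 70–95% of reads from Carnobacteriaceae, 60–90% from Leuconostocaceae and 80% from Lactobacillus algidus, but only 30% from L. sakei and none from enterobacteria. Your plan would undercount the first three groups severalfold and exaggerate the shares of the last two.

Here is the full procedure.

1. Collect gyrB and parE from multiple genomes of every species you expect, cut them to the amplified region, and record gene and species for each.

2. Search both sets at once. Replace the fixed 98% threshold with cutoffs based on distances within and between your reference species, since gyrB identity within a species can be as low as 94–95%.

3. Add the two counts for each species, then divide by all gyrB and parE reads in that striploin. This is the change that fixes most of the problem. Resist halving the sum, because species rich in parE reads tend, if anything, to remain slightly underestimated.

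4. Tabulate parE / (gyrB + parE) by species and sample. A standard deviation of up to about 13 percentage points is ordinary. Larger swings call for a look at read depth and assignments.

5. Count lineages for each gene separately, or a single strain may appear as two.

6. Compare the mock with its recipe, and your genus totals with your 16S profiles. If you add species-specific qPCR, regress proportion × total bacterial load against the qPCR values on log scales and examine each species' residuals.

Those checks matter because the approach has had only limited testing and is semiquantitative. Leuconostoc and Brochothrix can still come out low, Lactococcus can come out high, and an unfamiliar genus can go undetected. Remeasure the parE shares if you change primers or cycling conditions.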